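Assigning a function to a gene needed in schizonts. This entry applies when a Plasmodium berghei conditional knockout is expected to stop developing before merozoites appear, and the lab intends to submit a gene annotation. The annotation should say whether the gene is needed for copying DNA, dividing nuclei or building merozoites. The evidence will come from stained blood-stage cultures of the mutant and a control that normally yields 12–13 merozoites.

Never base the annotation on Hoechst spots alone. In the arrested pbsip2 conditional knockout, more than ten foci can appear in over a third of schizonts, yet only a few percent show that many Giemsa nuclei. The likely explanation is that segregated chromosome sets remain together in undivided nuclei, although Giemsa may merge separate, tightly packed ones. Check any new mutant for this gap, since it could send the gene into the wrong category.

1. Start parallel, synchronized mutant and control cultures six hours after injecting mice with mature schizonts, so that ages match.
2. Prepare Giemsa thin smears every two hours from about 18 to 28 hours after injection, continuing past control maturation. Record nuclei and merozoite formation separately, because they reflect different events.
3. At the last sampling, stain an aliquot of each culture with Hoechst 33342, typically 1 µg/ml in PBS, for ten minutes at 37°C. Count foci and read them as chromosome sets, since segregation occurs within an intact envelope.
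4. Score both stains blind in bins of 2–5, 6–10 and more than 10 to keep the scoring consistent. Begin with 100 schizonts per stain and condition in each of three independent experiments.
5. Compare mutant with control within each stain, because preparation and imaging differ. Expect some reduction by Hoechst even where the defect looks mild.
6. Measure schizont DNA content by Hoechst flow cytometry. A value near the control's argues against a large replication defect, though a modest one remains possible.
7. Confirm that the stains agree in segmented controls, where each nucleus holds one genome, and correct the scoring otherwise.
8. Resolve disagreement confined to unsegmented schizonts with an envelope marker or electron microscopy. Foci inside a common envelope indicate undivided nuclei, whereas individually enclosed foci indicate Giemsa undercounting.

Submit "Giemsa nuclei" and "Hoechst foci" as separate evidence. Until the envelopes have been imaged, annotate many foci with few nuclei and normal DNA content as likely chromosome segregation without the final nuclear division.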